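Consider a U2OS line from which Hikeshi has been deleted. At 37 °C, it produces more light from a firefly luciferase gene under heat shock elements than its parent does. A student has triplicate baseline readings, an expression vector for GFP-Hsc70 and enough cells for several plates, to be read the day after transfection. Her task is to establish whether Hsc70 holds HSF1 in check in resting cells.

Such readings arise from two processes, the production of luciferase and its loss of activity. Approximately, light ∝ synthesis rate × active enzyme lifetime. Hsc70 can influence the first through HSF1, which is mainly nuclear, and the second through luciferase, an unstable client in the cytoplasm. Without the import carrier Hikeshi, added Hsc70 accumulates mostly beside the enzyme. The student should therefore expect her existing vector to increase luminescence, even if Hsc70 is a true repressor. A sound test has five steps.

1. Give Hsc70 a classical nuclear localization signal, so that importin-α/β carries it in. This is the decisive change, and it should lower the signal progressively with dose. Re-express Hikeshi as a separate rescue.
2. Run matching doses of untargeted and export-tagged Hsc70, and verify each protein's location by microscopy.
3. Express cytoplasmic or nuclear luciferase from a constitutive promoter, with and without added chaperone. Block translation with 25 μg/ml cycloheximide for two hours, and calculate retention = treated light ÷ untreated light.
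4. For every dose, divide the reporter reading by that of the identical luciferase expressed constitutively in parallel wells. Another enzyme may have different chaperone requirements.
5. Quantify HSPA1A, DNAJB1 and HSPH1 by qPCR, and establish their dependence on HSF1 by knockdown. Genes near the detection limit leave little room to see a decrease.

Repression is supported when light and transcripts decline together. Brighter wells with better retention and steady transcripts indicate enzyme stabilization, whereas rising transcripts suggest real HSF1 activation.

The evidence for the increase is narrow, being confined to GFP fusions in one knockout cell type, read with firefly luciferase after a day. Stabilization remains a proposed explanation, which step 3 allows the student to test. She should measure the size of the effect herself and avoid extending it to normal import, heat shock or other reporters.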